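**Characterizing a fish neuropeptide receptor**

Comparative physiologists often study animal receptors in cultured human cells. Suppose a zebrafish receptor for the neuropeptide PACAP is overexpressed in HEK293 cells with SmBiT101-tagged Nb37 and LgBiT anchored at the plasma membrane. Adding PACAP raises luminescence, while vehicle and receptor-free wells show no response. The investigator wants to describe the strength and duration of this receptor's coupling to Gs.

Light in this assay appears when Nb37 moves to the membrane and brings two luciferase fragments together. Although Nb37 is known as a Gs sensor, Gq/11 activation can also drive its recruitment. If a receptor activates both families, the trace overstates Gs coupling. Both contributions need agonist and receptor, so clean negative controls cannot distinguish them.

The essential step is to measure recruitment while Gq/11 is blocked.

1. Roughly 24 hours after transfection, wash and lift the cells, then spin them at 500 × g for 3 minutes.
2. Take up the pellet in 20 mM HEPES (pH 7.4), 135 mM NaCl, 5 mM KCl, 0.4 mM MgCl₂ and 1.8 mM CaCl₂, containing 5 µM coelenterazine-h.
3. **Treat half with the Gq/11 inhibitor YM-254890 at 1 µM**, and half with matched 0.1% DMSO.
4. Place 100 µL portions in a white plate and hold at 37°C for 30 minutes. Do not wash out the inhibitor.
5. Measure every 30 seconds for 5 minutes, add PACAP or vehicle to wells from each half, and continue for 30 minutes.
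6. Express each reading relative to its well's average baseline. Within each half, subtract the mean vehicle ratio from the mean PACAP ratio.

Take the strength and duration of Gs coupling from the inhibited curve. Its distance below the DMSO curve estimates the Gq/11 contribution. Examine the first minutes closely, since that contribution tends to be fast and brief at the cell surface. Crosstalk can distort the estimate, and inhibitor sensitivity does not prove that Nb37 binds Gq/11 directly.

The evidence for this behavior covers very few receptors, so the fish receptor needs its own comparison. A p63RhoGEF recruitment sensor can show whether it activates Gq/11 and whether blockade works. If the two Nb37 curves coincide, later runs under those conditions need no inhibitor.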